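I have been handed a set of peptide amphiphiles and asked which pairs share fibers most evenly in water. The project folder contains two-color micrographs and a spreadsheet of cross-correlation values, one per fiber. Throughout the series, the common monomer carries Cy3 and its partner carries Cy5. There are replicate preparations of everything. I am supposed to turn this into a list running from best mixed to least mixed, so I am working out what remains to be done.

First I need every pair remade with the dyes on the opposite monomers. Which monomer carries which dye can change the average correlation and the shape of its histogram, even at 5 mol% and far from the β-sheet region. The existing replicates cannot reveal this, since they all share one assignment. No general size or direction is known for the effect, so I have to measure it.

I will plot the assignments separately, without averaging them. A changed order, or a shift comparable to the gaps between pairs, rules out ranking by microscopy.

The list itself will rest on two dye-free measurements of fully formed fibers. One is circular dichroism across compositions at constant total concentration. With x as the mole fraction of A, a value of θmix − [xθA + (1 − x)θB] beyond replicate error points to mixing. The other is hydrogen/deuterium exchange, resolved for each monomer by mass. Converging kinetics indicate mixing, while distinct kinetics indicate segregation. I will give only the qualitative order that both support.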